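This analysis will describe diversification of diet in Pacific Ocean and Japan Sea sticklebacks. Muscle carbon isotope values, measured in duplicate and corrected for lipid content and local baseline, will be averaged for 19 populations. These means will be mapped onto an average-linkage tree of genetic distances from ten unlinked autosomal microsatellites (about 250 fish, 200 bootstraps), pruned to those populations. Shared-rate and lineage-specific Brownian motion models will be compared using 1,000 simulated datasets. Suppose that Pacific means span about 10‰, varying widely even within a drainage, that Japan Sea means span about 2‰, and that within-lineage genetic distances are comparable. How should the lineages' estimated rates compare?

Let's follow a fish up to its capture. It eats, builds muscle and replaces that carbon over weeks to months, so a few hours in a trap or bucket change almost nothing. A recent migrant could still carry marine carbon and be corrected against the wrong local baseline. Could that explain our contrast? It might shift particular populations, but it would have to generate most of the Pacific spread while leaving the migratory Japan Sea fish within 2‰. Real differences in feeding are likelier, especially as the Pacific lineage occupies both marine and freshwater habitats.

Now we put the means on the tree. Ten microsatellites will leave some branches uncertain, and another distance metric could rearrange them. How much would that matter? Brownian rate scales with squared trait differences, so a fivefold difference in spread suggests roughly a 25-fold difference in rate over comparable distances. To cancel that, we would need Japan Sea differences concentrated on extremely short branches, or Pacific differences confined to a few deep splits. Comparable genetic distances argue against the first, and wide variation within drainages argues against the second. If those neighbours are close relatives, they raise the Pacific rate further. Refitting across the bootstrap trees should move the ratio without reversing it.

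We should therefore expect a much higher Pacific rate, roughly an order of magnitude or more, with the simulations probably favouring lineage-specific rates. The exact ratio will depend on branch lengths and how the 19 populations divide. We can describe it as faster diversification of isotopic diet per unit genetic distance, whether inherited or environmentally driven.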